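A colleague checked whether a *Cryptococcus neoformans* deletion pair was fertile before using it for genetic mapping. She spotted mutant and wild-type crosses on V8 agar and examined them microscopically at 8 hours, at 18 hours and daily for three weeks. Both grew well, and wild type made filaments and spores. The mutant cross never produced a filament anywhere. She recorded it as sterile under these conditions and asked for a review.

Her conclusion stands. Spot assays can mislead when a mutant filaments early and later shows a thin fringe, making a lost repressor resemble a lost activator. That calls for scoring onset and the sparse interior of a diluted spread. Reports of that reversal are mixed, so check for it in any strain with a merely reduced fringe. Here there were no filaments at any time, including the first hours, and the control mated normally. Ordinary spots are adequate for complete sterility. She should keep the record and choose another pair for mapping.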